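Can a perfectly standardised test be decided before it begins?

Probiotic E. coli are checked for safety by seeing whether blood serum kills them. A strain that dies after growth in rich broth can multiply in the same serum after growth on glucose and salts. The mechanism is unknown.

Winter cereals are ranked for hardiness by the fluorescence of frozen and thawed leaves. Leaves gathered in late winter predict survival better than newly hardened ones, possibly because their membranes must first experience natural frosts.

In both, living material brings its past into the assay.

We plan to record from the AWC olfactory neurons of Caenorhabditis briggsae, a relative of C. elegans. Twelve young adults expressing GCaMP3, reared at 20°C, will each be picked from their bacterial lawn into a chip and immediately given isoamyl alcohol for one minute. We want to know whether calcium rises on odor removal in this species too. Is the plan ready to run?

The stimulus is carefully specified, but the animals' preceding hour is left to convenience, and a state acquired then may persist in the chip.

| Case | History | Test | Possible misreading |
|---|---|---|---|
| Bacteria | Rich broth | Serum | The strain is safe |
| Cereals | Little frost | Freezing | A hardy line is tender |
| Worms | Recent feeding | Odor removal | The species lacks the response |

In C. elegans, adults straight from food can give an essentially flat average, while starved adults respond. The analogy could not predict so complete a loss, and its cause is unknown. Laboratories' results are mixed, and for C. briggsae it is only a suspicion.

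Run a pilot first. Hold separate groups of at least ten on food-free plates for 0, 15, 30, 60 and 120 minutes, recording the total time from food to stimulus. Include buffer-only switches and starved C. elegans as a positive control, then adopt the shortest interval that gives reliable responses.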